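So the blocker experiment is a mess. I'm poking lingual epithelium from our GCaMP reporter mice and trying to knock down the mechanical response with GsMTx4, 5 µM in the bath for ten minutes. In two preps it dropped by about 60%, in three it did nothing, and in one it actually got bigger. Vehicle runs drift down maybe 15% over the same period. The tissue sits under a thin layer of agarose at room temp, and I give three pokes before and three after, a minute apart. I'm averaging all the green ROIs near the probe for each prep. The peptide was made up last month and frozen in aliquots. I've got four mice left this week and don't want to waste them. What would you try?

My best bet is uneven peptide access, made worse by variable pokes and averaging. GsMTx4 is a sticky peptide of about 4 kDa, and ten minutes may be too short to cross agarose and a keratinised epithelium. I'd rework the existing movies before using another mouse.

Register them, select responders from the baseline pokes only, and follow those same cells, separating directly poked cells from neighbours. Exclude cells that jump and stay bright, which suggests injury. If the three baseline pokes vary as much as your drug effects, fix the stimulus first.

Your ROIs may also mix cell types. If you're after Merkel cells with Atoh1-CreERT2, it can label mostly other epithelial cells in the mouth, and these respond to pressure too. Tongue may differ, so stain spare tissue for GFP and keratin 8, which marks Merkel and taste cells. Score single cell bodies separately from irregular patches and spreading waves. If much of the label lacks keratin 8, report the responders as epithelial cells and validate VGLUT3-Cre for later cohorts.

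Then use one mouse as a pilot, splitting the tongue for paired drug and vehicle runs:

- Improve access by replacing the agarose with a slice anchor or pins. If you can peel the epithelium, expose its basal side. Apply 5 µM for 20 to 30 minutes, matching the vehicle timing.
- Standardise the poke by finding contact again after each solution change, since a small height shift could explain the response that grew. Use a depth giving about half the maximal response, space pokes three minutes apart, and require a baseline stable within about 20%.
- Protect the peptide by thawing a fresh aliquot into low-binding plastic and adding it directly to the chamber. A month frozen should be fine. If someone has Piezo1-expressing cells, check it against poking there.

Finish with ATP at 100 µM to confirm that the cells still respond. If the pilot shows a clear block, run the other three mice identically, with a 20 to 30 minute washout.

If it doesn't, try gadolinium at 30 to 100 µM on that same tissue before the ATP, in HEPES buffer without phosphate or bicarbonate. It's nonselective, but a block would point towards poor peptide access or an insensitive channel. If neither works, suspect damage or movement and save the remaining mice. Even working GsMTx4 often blocks only partly, so 60% may be your ceiling.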